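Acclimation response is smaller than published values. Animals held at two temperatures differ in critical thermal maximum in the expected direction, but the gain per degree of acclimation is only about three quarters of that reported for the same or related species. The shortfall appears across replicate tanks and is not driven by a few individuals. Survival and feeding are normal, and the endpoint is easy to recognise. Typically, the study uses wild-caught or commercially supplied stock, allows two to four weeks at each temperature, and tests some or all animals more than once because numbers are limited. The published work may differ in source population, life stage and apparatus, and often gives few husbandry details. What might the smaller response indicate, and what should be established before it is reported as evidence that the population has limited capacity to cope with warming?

The shortfall most likely reflects differences in method or stock. Three quarters of a published value is within ordinary variation between studies, so first check whether the confidence intervals support any difference.

Repeat testing is the main suspect, because heat hardening can raise the cool group's CTmax disproportionately. Animals acclimated and tested warm first may keep some extra tolerance even after a month in the cold, which shrinks the response even if order is counterbalanced. Check for an order effect at each temperature separately. Compare first tests only, or add naive animals. Acclimation may also be incomplete, especially in the cold, so test fresh animals at four, six and eight weeks. Then check actual tank temperatures, ramp rates and the acclimation range, since gains flatten at warm temperatures.

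If the gap persists, test a reference population under identical conditions. Claiming vulnerability also requires comparing tolerance with habitat temperature extremes, ideally alongside growth or reproduction. Otherwise, simply report the ratio with its uncertainty and protocol.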